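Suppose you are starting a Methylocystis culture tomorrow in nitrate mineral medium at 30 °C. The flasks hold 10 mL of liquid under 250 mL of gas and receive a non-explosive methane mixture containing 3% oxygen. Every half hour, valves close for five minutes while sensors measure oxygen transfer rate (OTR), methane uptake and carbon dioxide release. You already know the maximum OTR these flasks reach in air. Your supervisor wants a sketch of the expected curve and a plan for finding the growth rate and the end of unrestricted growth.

Draw an exponential rise, then a broad shoulder that takes hours to settle into a plateau. Unrestricted growth ends where that shoulder begins. If you wait for the curve to flatten, as you would in air, you may be several hours late.

Why? Remember that OTR = kLa × (C* − C), where kLa is the transfer coefficient, C is dissolved oxygen, and the saturation value C* follows headspace oxygen. At 3%, the same uptake removes seven times the share it would in air. Oxygen dips during closures and drifts down across cycles as respiration increases, so the available driving force shrinks while demand grows.

First, place the ceiling at kLa × C*, which is your air maximum times 3/21. Expect a plateau slightly below it.

Second, estimate the fraction lost per closure:

OTR × liquid volume × closure time × RT / (oxygen partial pressure × gas volume).

At 0.010 mol/L/h, with RT = 25.2 L·bar/mol, that is 0.010 × 0.010 × 0.083 × 25.2 / (0.03 × 0.25), or about 3%. A small dip does not promise a sharp corner, so inspect the raw oxygen trace for drift too.

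Third, and most importantly, plot ln(OTR) against time and fit only the straight stretch. Its slope is your growth rate. Shoulder points drag it down.

Fourth, run several filling volumes. Under transfer limitation, fuller flasks slow earlier and plateau lower. Check that methane uptake stays well below its own transfer capacity.

Fifth, follow the molar ratios. As oxygen becomes limiting, oxygen consumed per methane may climb from roughly 1.5 towards 2, with carbon dioxide per methane also rising.

Finally, vary nitrate and see whether the bend moves, because nitrate exhaustion can mimic these signs.

The evidence here is narrow, so take timings from your own curves. Headspace depletion is a likely contributor, but the cells' oxygen affinity may also matter.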